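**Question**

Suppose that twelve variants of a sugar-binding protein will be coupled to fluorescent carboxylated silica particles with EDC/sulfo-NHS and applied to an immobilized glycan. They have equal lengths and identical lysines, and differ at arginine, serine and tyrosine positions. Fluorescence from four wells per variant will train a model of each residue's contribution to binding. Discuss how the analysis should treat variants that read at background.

**Model answer**

The model would take one chemically altered form of each protein as evidence about its sequence. Attachments can block or create contacts, and their effects can depend on other changes in the molecule. In yeast, for example, extra copies of a kinase can rescue a defect when the protein carries a foreign tail, although the normal protein cannot. The mechanism is unknown, but crediting the native kinase would be wrong.

Here the addition is a particle, and the likely error is a false loss. Entering background readings as zero binding could teach the model that residues affecting attachment are needed to recognise sugar.

Conserving lysines does not make this coupling equivalent across variants. With liposomes, a few other substitutions can silence a working binder, probably through yield or orientation. Whether silica behaves similarly needs checking, so background readings should be marked unresolved. Test those variants uncoupled, beside the parent, by biolayer interferometry, where retained binding would point to an attachment artifact. For the training data, biotinylate all twelve at the same terminal Avi-tag, remote from the sugar site, and compare them at equal loading on one batch of streptavidin particles.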